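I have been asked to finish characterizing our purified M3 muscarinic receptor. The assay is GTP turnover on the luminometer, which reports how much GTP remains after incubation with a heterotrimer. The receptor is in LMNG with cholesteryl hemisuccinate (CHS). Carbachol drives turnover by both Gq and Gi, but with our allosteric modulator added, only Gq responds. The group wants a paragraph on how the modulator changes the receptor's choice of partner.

Before I write that paragraph, I need to see this comparison in lipid. A receptor in detergent can lose one partner under one ligand condition while everything else works, even with CHS present. Reading luminescence does nothing to change that, and neither the healthy Gq signal nor more plates will settle it, since every well contains the same micelles.

First I will find a safe temperature. I will warm aliquots for 30 minutes across a range, find where half the radioligand binding survives, and work well below that.

Next I will complete the panel, giving Gq and Gi each no ligand, carbachol, modulator, and both. I will titrate the ligands to saturation and stop the reactions before GTP runs low.

Then comes the deciding experiment. I will move part of the same preparation into bicelles, starting with 12% DMPC:CHAPSO at 2.8:1, and repeat all eight conditions. A GTP standard curve will tell me whether the detection reagent tolerates the mixture. Using Dunnett's test, I will compare each response with the ligand-free baseline for that G protein in that environment.

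Finally, I will give the same treatments, including the combination, to cells expressing full-length receptor. IP1 will report Gq, and suppression of forskolin-stimulated cAMP will report Gi, provided carbachol alone gives a measurable response.

If Gi turnover returns in bicelles with both ligands present, I will write that its loss depends on the environment. If it stays absent in lipid and cells, I have support for ligand-directed selectivity. The evidence for this detergent effect is narrow and its mechanism is unproven, so I cannot predict which way M3 will go.

For today, the paragraph can say: "In LMNG/CHS, Gi activation was undetectable with carbachol plus modulator. This may reflect the missing bilayer and needs testing in lipid."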